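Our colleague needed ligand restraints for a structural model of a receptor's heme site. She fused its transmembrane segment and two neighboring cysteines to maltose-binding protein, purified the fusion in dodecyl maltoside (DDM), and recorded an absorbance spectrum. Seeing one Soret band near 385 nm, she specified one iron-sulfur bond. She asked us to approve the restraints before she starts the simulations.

The restraints are premature. Detergent can displace a cysteine ligand while heme stays bound, so her spectrum may undercount the bonds. She should split one membrane batch, solubilizing half in 1% fresh Triton X-100 and half in 2% DDM, then purify at 0.1% and 0.2%, respectively. Each sample needs its own buffer blank. Bands near 370 and 450 nm in either would suggest two thiolates and justify a two-cysteine model, pending confirmation by electron paramagnetic resonance. Evidence for this effect is limited, and neither preparation establishes coordination in the native membrane.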